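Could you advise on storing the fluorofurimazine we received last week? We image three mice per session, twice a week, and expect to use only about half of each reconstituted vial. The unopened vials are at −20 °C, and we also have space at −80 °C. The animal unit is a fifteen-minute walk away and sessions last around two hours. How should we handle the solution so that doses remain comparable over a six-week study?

I'd reconstitute one vial a week, split it immediately into two single-session aliquots, and freeze both at −80 °C, protected from light. Every dose then has one thaw and only a few days in storage. Leave unopened vials at −20 °C, and check your formulation's insert for limits on storing the solution.

Let each vial reach room temperature before opening, and always use the same diluent and volume. For Promega's standard 4.6 µmol vial, that is usually 525 µL of sterile PBS. Allow a little extra per aliquot for syringe dead space.

Carry the aliquot over wrapped in foil on ice, and keep it there, warming each dose briefly just before injection. The solution slowly oxidises, so keep the time from thawing to injection similar and rotate the order of the mice. If injections are spread across the full two hours, single-mouse aliquots carried on dry ice are better. Mix gently, check for precipitate, and discard thawed leftovers.

Use one lot if possible, with a fixed dose, route and delay before imaging. Before starting, compare fresh solution with an aliquot that has been through your full routine, diluting both well below saturation and testing on the same NanoLuc lysate. If the loss exceeds about 10%, use a fresh vial each session, which means twelve vials instead of six.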